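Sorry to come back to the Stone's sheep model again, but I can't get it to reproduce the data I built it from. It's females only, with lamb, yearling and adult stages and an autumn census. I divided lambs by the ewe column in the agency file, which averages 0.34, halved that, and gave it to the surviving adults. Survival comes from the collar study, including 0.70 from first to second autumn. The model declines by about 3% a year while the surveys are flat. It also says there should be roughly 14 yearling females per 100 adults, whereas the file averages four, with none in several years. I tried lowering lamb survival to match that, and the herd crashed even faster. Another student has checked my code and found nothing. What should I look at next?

Your agency's ewe column probably includes yearlings of both sexes, which are hard to distinguish from adult ewes. That would explain the missing yearlings and dilute your adult fecundity.

- Ask for the classification protocol. Zero yearlings after decent lamb crops points to lumping.
- Recalculate each year's ratio as R = lambs / (ewes + all recorded yearlings), which misclassified yearlings can't change.
- Restore survival to 0.70 and calculate female lambs as 0.5 × R × (adults + 2 × yearling females), all at the same census. Yearlings aren't breeding here: you're rebuilding the survey's denominator, and the 2 adds the males, assuming surveys encounter both sexes equally. Compare that bracketed total with the pooled counts.

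Expect to recover two or three percentage points. Growth should be roughly ewe survival plus 0.12, so 0.88 gives a flat herd. If a decline remains, vary adult survival across its confidence interval, since collar estimates can easily be off by the remainder.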